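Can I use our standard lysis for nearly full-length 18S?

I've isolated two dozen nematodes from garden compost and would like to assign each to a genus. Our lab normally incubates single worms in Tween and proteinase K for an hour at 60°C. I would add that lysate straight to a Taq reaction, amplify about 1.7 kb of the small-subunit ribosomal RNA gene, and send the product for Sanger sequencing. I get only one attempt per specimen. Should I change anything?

Your standard lysis suits this job. The case for changing it arises when people want intact RNA molecules, for example to make full-length cDNA. Warm detergent and protease treatment can leave them with plenty of RNA in broken pieces, and milling undigested worms with a bead avoids that incubation.

Although your target has "RNA" in its name, you are amplifying the gene, with no reverse transcription. The template is chromosomal DNA, present in many copies, and ordinary digestion leaves it long enough for a 1.7 kb product.

Photograph each specimen first, since lysis will destroy its morphology. Rinse it, transfer it into 10–20 µL of your buffer, and digest for the usual hour. Inactivate the proteinase K for 15 minutes at 95°C, then use about 2 µL in a 25 µL PCR with a two-minute extension. Include a buffer blank and freeze the remaining lysate for repeats. Once you see a single band, clean it up and sequence from both ends, adding internal primers to cover the middle.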